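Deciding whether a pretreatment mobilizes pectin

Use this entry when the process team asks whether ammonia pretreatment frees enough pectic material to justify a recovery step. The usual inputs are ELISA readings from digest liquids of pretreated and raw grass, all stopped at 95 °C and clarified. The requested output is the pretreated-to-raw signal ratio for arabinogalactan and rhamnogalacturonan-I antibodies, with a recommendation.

1. Withhold ratios based on heated liquids. Heat can sharply reduce these signals from raw grass, probably by precipitating glycan-bearing proteins, while ammonia-pretreated liquid can retain signal. Identical handling may therefore exaggerate the pretreatment's benefit, and no correction factor exists.
2. Repeat both digests at equal biomass loading, ending with 5 minutes on ice to preserve the soluble glycans.
3. Spin (4,000 × g, 4 °C, 15 minutes) and filter cold through low-binding 0.2 µm units to remove solids. Snap-freeze aliquots, store at −80 °C and thaw on ice to restrain the enzyme.
4. Carry enzyme-only blanks, plus replicate heated and unheated enzyme-free controls for each feedstock. The effect is only roughly characterized, so reuse old readings only where these controls agree.
5. Plate substrate-spiked control liquid with and without enzyme to reveal digestion during drying. If it occurs, read substrate epitopes from heated aliquots, leaving pectic readings unheated.
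6. Calculate blank-subtracted ratios from unheated liquids at one nonsaturating dilution. Recommend quantifying recoverable pectin only if the increase exceeds replicate variation.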